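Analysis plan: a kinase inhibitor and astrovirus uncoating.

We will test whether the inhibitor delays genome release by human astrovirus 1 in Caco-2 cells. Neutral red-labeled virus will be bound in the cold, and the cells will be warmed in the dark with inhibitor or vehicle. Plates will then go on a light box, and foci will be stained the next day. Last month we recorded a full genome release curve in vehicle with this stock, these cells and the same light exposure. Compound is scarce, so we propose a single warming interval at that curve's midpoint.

An entry half-time belongs jointly to the virus, the cells and the procedure that stops the clock. It can be reused when all three stay the same.

Trouble arises when a genome release time is carried into an assay stopped with neutralizing antibody. Astrovirus reaches half-maximal release in roughly three quarters of an hour, yet may need one to two hours for half to escape antibody, depending on the reagent. Controls stopped too soon then have too few foci to reveal inhibition, so such an assay needs its own curve.

Here the clock is stopped with light, exactly as it was last month, and no neutralizing antibody is involved. The existing midpoint is the right interval, and we will proceed as proposed.

1. Bind virus in the cold under safelight, wash away unbound virus, and add warm medium containing inhibitor or vehicle to replicate wells.
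2. Illuminate one control plate at time zero. It should give almost no foci, confirming that the stock remains sensitive to light.
3. Illuminate the test plate at the established half-time, keeping the lamp, distance and exposure unchanged.
4. Keep a matching plate in the dark, with both inhibitor and vehicle wells.
5. Stain and count all plates alike. For each treatment, calculate the light-resistant fraction as illuminated foci divided by its own dark foci. This accounts for effects on overall infection.
6. Confirm that the vehicle fraction lies near 0.5, then report the ratio of the inhibitor fraction to the vehicle fraction, with its uncertainty across independent repeats.

A ratio clearly below one will support a delay at or before genome release. It will not identify which step leading up to release was affected. No additional timing experiment is needed before we begin.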